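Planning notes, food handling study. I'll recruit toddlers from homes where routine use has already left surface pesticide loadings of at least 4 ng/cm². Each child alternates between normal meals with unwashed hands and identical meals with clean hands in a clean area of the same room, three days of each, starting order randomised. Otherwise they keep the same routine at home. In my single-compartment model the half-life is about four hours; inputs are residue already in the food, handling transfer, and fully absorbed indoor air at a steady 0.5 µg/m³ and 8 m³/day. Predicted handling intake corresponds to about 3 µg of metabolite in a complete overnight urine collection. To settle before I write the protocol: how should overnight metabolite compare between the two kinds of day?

The obvious expectation is that overnight metabolite will be higher after unwashed-hands days, by about 3 µg per complete collection, because only those days include appreciable handling transfer.

Inhaled pesticide yields the same metabolite, so could it mask that difference? Air supplies 0.5 × 8 = 4 µg of pesticide daily. Only part of that is excreted overnight, roughly 1–2 µg in parent equivalents. To cancel the handling effect, inhalation would have to rise severalfold specifically on clean days. The concentration is steady, and the children eat in the same room and keep the same routine, so this contribution drops out of each child's difference, as does residue already in the identical meals. With a four-hour half-life, a day spans six half-lives, leaving only about 2% to carry into the next collection.

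The expectation holds. Both kinds of day will show background metabolite, with unwashed-hands days averaging about 3 µg more. I'll write the protocol around the within-child difference in total overnight metabolite, averaging each child's three nights per condition.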